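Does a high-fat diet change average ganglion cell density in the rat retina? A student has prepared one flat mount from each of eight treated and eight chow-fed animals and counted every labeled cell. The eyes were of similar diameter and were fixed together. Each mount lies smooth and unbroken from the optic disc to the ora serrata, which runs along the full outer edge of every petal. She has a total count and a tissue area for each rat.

Start with an intact retina of area A and mean density D, which holds DA cells. Suppose dissection removes a fraction f of the area, with local density d. The slide then carries DA − fAd cells on an area A(1 − f), so

observed density = (D − fd) / (1 − f).

Subtracting D gives the error, f(D − d) / (1 − f).

An error therefore requires both that tissue is missing and that its density differs from the mean. Trimming the sparse retinal periphery meets both conditions, and when trimming varies, mounts must be compared within a disc-aligned region that they all preserve.

Here the ora serrata, the retina's natural boundary, is present on every petal, with unbroken tissue inside it. Thus f is effectively zero and observed density equals D. Cropping would correct nothing.

The student should divide each total count by its tissue area, excluding the gaps between petals. She can then compare the two sets of eight values with Welch's t-test and report the difference with its confidence interval.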